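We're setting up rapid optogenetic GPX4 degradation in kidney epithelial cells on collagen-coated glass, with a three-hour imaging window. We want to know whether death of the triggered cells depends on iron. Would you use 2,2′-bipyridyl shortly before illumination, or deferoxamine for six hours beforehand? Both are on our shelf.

Best answer: Ask which gets to the site of action, since anything sheltered from a treatment looks indifferent to it. Antibiotics can fail against bacteria in implanted tubing, probably because tissue plugs block the way in.

Your shelter is the plasma membrane, which deferoxamine crosses badly, so you could overlook a real iron requirement. In HeLa cells it can stop spread to neighbors without rescuing triggered cells, despite hours of pretreatment. That isn't seen consistently across labs, and remains a suspicion for kidney cells.

Choose bipyridyl, which is permeable. Try 100 µM from 30–60 minutes before light, with vehicle and unlit toxicity controls. Check 100 µM deferoxamine alongside, scoring triggered cells apart from neighbors. Rescue by bipyridyl alone would still support iron dependence.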